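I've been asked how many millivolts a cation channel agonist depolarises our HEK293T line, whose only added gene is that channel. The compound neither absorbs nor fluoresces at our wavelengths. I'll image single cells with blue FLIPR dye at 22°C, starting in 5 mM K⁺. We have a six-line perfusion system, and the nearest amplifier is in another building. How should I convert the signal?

People will ask about light from the compound, but it is optically silent here. I'm more interested in having to calibrate against values that I calculate. A regression takes those as true and adjusts whatever it can until the data agree, so a bad assumption can yield a handsome line. Fits to simulated free energies do this too: pin the noise too low, and the curve gives up its smoothness to explain the leftovers.

For me, the pinned quantity would be the voltage at each high-K⁺ step, and the yielding one the dye's apparent charge, z. Goldman-Hodgkin-Katz with borrowed permeabilities could make the span too short, so I'd undersell the agonist. Nernst could make it too long, so I'd oversell it. HEK293T cells can depolarise by half the Nernst prediction or less, and ours have no added K⁺ channel to help.

I'll use Nernst provisionally, since it can get within about 10% of clamp when K⁺ dominates. I'll perfuse 15, 30, 60 and 120 mM K⁺ in place of Na⁺, hold dye and quencher constant, and allow 30 seconds per plateau. Regressing ln(F/F0) on ln(K/5), with an intercept, gives −z. If |z| is 0.6–0.7, I'll use ΔV = (25.4 mV/|z|) × ln(F/F0). A value of 1 or above suggests underestimation. Far below 0.6, my answer could be at least twice too big, and I'll take cells over to the amplifier before reporting anything.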